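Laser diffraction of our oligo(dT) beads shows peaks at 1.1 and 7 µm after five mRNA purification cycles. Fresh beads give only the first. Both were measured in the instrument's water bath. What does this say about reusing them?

The 7 µm peak most likely means some beads have aggregated, but that alone doesn't rule out reuse. Diffraction is volume weighted, and one such cluster contains over a hundred beads, so a few clumps make a conspicuous peak. If RNA remains after elution, the clumps may have formed in the instrument, since RNA-loaded beads can clump within minutes in deionized water yet stay single in high-salt binding buffer containing SDS. So first check both lots under a microscope in your binding buffer, which will rule out bubbles too.

If the clumps are there in buffer, there are three likely causes, which you can test on small aliquots:

- Residual lysate is the likeliest glue. If the supplier's regeneration procedure (often a brief 0.1 M NaOH wash followed by thorough neutralization) removes the peak, use it every cycle and clarify the lysate better.
- Repeated magnetic collection or refrigerated storage can leave loose clusters. If 30 to 60 seconds of bath sonication with 0.05% Tween 20 clears them, improve resuspension and shorten the time on the magnet.
- Drying or freezing can leave stubborn clumps. Suspect this if neither treatment works, and try brief probe sonication. Store the beads wet at 4 °C and redisperse before use.

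The deciding test is to purify the same RNA with equal masses of fresh and cleaned beads, using enough RNA to approach capacity, since excess beads hide deterioration. I'd keep using them if yield is within about 10 to 15% of fresh, with similar integrity and rRNA carryover. Otherwise, replace them and track the next lot each cycle to set a reuse limit.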